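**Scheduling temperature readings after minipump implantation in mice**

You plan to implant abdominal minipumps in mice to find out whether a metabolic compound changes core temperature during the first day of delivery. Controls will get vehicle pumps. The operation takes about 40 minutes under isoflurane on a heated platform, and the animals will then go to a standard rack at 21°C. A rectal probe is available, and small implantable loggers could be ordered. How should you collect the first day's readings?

**What can go wrong.** The heated platform protects a mouse only while it lies there. Rats kept warm through isoflurane surgery can cool by 2–3°C within about an hour of waking in unheated cages, including those given only vehicle. This is known in adult male hypertensive rats after abdominal surgery, so its size and timing in your mice are uncertain. Treat it as a risk, since small animals lose heat quickly. A series that starts at two hours could miss the low point, and an early fall could be wrongly blamed on the compound.

**Procedure.**

1. Maintain body temperature during the operation as usual.
2. House each mouse singly from waking, with its cage half on a 37°C heat mat, for six hours. The unheated half lets it escape the warmth. Treat both groups alike.
3. Record core temperature from the moment of waking. A logger sampling every five minutes for 24 hours is one workable choice, although it has to be implanted.
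4. Note the air temperature next to the cages.
5. Before the full experiment, check four to six mice, covering both treatments, at 0, 20, 45, 60, 90 and 120 minutes after waking.
6. Add or adjust warming and repeat the check if any animal falls below about 36°C. Above about 38.5°C, turn the heat down and look for fever. These limits come from rat work, so also compare them with your colony's normal readings at that time of day.

**Reading the curves.** Plot absolute temperatures before subtracting controls. Overlapping curves suggest that the compound has no large effect under these conditions, but they don't show that either group was at normal temperature. Report the warming alongside the results.

**When to proceed.** Start the main experiment once the trial animals hold their temperature, and repeat the check whenever the compound, strain or room changes.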